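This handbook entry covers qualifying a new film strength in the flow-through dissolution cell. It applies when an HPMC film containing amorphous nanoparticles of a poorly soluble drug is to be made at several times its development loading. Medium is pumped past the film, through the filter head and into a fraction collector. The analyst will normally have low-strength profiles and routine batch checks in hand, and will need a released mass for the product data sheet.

1. Run the intended strength beside the development strength at equal area and flow. Higher loading can reduce the mass released from these films, as with curcumin–chitosan particles in simulated saliva. The cause is unsettled, so do not assume that flowing medium removes the risk.

2. Sum concentration × volume over all fractions, and report both milligrams and percentage of content. The old mass is not a floor, and entrapment, weight and thickness do not reveal the failure.

3. If release collapses, repeat both strengths under verified sink conditions. Assay filtered effluent, unfiltered cell liquid with filter washings, and the extracted spent film separately, because the filter head can hide solids that have left the film.

4. If the collapse disappears or the missing drug is present as solids outside the film, correct the assay, since reformulation would address the wrong problem.

5. If the film retains the drug, try hydroxypropyl starch first and retest. It restores release for curcumin–chitosan particles where minor HPMC adjustments fail, but needs confirming for other drugs.

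6. If release at the intended strength is adequate, keep the matrix and enter the measured value.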